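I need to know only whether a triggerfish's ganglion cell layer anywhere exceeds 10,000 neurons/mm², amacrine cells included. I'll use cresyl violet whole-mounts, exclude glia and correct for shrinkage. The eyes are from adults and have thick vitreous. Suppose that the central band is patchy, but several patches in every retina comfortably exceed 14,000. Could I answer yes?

Your dye may have a barrier to cross, and obstructed reagents leave targets undetected. Vitreous retained along the central meridian weakens staining, and probably makes continuous streaks look broken and their peaks two to three times too low, even with normal peripheral counts. That could well happen here, and would matter for topography or acuity.

To mislead you, though, it would have to push a count above your threshold, and it can only hide neurons. Those you counted are there, and any missed would strengthen your answer. Go ahead with the ordinary preparation, and on that result report that density exceeds 10,000 neurons/mm².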